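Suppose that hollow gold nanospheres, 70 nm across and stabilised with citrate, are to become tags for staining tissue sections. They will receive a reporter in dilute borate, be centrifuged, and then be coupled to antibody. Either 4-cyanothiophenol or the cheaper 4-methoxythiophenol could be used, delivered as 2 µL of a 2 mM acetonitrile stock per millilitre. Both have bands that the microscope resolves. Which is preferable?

Organic solvent can upset a colloid, but at 0.2% by volume it is of little concern. The larger change is that one adsorbed species is being traded for another on particles protected only by their charge. If the trade leaves too little, attraction wins at close range, as it readily can in a pellet.

Citrate is the species given up here. An unsuitable reporter could therefore look acceptable during mixing and still cost most of the batch at the wash.

Knowing which reporter is unsuitable takes experience with solid citrate gold. Its stability follows the Hammett constant of the para group, and hydrophilicity is a poor guide. Electron-withdrawing cyano (σp 0.66) preserves negative charge, probably because a more acidic thiol binds more often as thiolate. Electron-donating methoxy (−0.27) causes heavy losses on centrifugation. Hollow particles may well behave similarly, though this needs confirming.

Cyano is thus the first choice, since strongly positive σp should set the shortlist before spectrum or price is considered. Coat 1 mL in 2 mM borate, pH 8.5, for five minutes, then centrifuge and resuspend it alongside an uncoated aliquot. Commit antibody only if there is no sediment and the plasmon band matches the control's in height and shape.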